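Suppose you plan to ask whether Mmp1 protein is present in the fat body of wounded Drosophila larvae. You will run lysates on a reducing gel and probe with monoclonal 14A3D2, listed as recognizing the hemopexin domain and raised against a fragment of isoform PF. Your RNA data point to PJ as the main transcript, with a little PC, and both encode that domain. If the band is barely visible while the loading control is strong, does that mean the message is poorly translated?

A faint band would not establish poor translation. On reducing blots of tagged isoforms overexpressed in S2 cells, 14A3D2 detects PF and PC but misses PJ. Its immunogen extends beyond the hemopexin domain into an alternatively spliced tail, and recognition depends on that tail. The epitope probably lies within residues 501–530, which PF and PC share and PJ lacks, although it could straddle the splice boundary.

Work through such a blot in five steps.

1. Find the immunogen's full residue range. An antibody can bind any part of it, whichever domain the catalogue names.

2. Group the isoforms by protein sequence. PD and PG are the same protein as PF, so these three names need only one entry.

3. Align each distinct protein with the whole immunogen. Expect recognition where all of it is present, and mark partial matches as uncertain. PC and PJ show why alignment cannot settle these, since one is detected and the other is missed.

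4. If your conclusion depends on a partial match whose recognition is unknown, express it separately with a FLAG tag, using tagged PF as a positive control. Probe one blot with mouse monoclonal supernatant at 1:100 and rabbit anti-FLAG at 1:2000, and image them in separate fluorescence channels. A tag-only band indicates an expressed but unrecognized isoform. Confirm its expression with a common-domain antibody. If you include GPI-anchored PC, insert 3xFLAG after E548, because a C-terminal tag destabilizes it.

5. Measure total Mmp1 with an antibody raised entirely against sequence shared by all isoforms. Switching to another clone from the same immunogen leaves the question open until that clone is tested.

Read the faint band as a low level of the isoforms that 14A3D2 recognizes, which include PC as well as PF. Report the antibody as isoform-selective, and reprobe with the shared-sequence antibody before concluding anything about translation.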